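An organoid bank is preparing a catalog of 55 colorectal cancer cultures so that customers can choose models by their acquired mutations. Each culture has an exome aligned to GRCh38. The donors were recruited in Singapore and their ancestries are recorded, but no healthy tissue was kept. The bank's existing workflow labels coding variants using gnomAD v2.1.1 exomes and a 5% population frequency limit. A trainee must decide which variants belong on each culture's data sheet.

**Question 1. A variant appears in 30 cultures and has no frequency in the workflow's output. Does it belong in the catalog?**

It needs more checking. An empty field shows only that the lookup found no match. Very common alleles can be absent from a release, possibly through liftover losses or differences in coverage, indel calling and quality control. Organoids retain their donors' inherited variants, so each such gap can put a polymorphism on many data sheets.

**Question 2. How should the trainee rebuild the workflow?**

The step that matters most is replacing the old release.

- Normalize the calls and add up-to-date frequencies for each donor's ancestry, without converting blanks to zero.
- Consult gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a Singaporean panel. A frequency above 5% in any one is enough for exclusion.
- Filter the same calls with each gnomAD release and report 100 × (new removed − old removed) / old removed. Tabulate the additions by variant type and by whether they were formerly unlisted or under 5%.
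- Search any additional regional resource for frequently shared survivors and proposed catalog entries.

For similar tumor exome pipelines, expect the upgrade to raise removals by tens of percent. The size is not established for these cultures and ancestries, which is why the trainee should calculate it.

**Question 3. In what two ways could the revised sheets still be wrong?**

They could omit true mutations, because pooling databases can overfilter. Examine quality flags and allele numbers, particularly where only gnomAD exomes call a variant common. Put any available ancestry-matched normals through the same workflow, compare the classifications, and review exclusions in genes that customers depend on.

They could also list inherited variants. Label an entry as possibly germline when more than half of the cultures carrying it show an allele fraction of 40–60%. Every sheet should state that somatic origin is unconfirmed without the donor's normal tissue.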